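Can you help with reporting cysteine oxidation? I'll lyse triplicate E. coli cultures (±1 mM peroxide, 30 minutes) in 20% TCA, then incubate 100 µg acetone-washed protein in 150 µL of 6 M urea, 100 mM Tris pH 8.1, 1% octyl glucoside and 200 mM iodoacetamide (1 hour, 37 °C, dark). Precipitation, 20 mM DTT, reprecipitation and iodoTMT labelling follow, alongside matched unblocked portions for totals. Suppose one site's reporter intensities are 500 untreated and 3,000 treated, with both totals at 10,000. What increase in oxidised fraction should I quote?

TCA halts thiol exchange, iodoacetamide caps the cysteines that were free, and DTT then releases the reversibly oxidised ones for tagging. The blocked signal divided by its unblocked total therefore gives the oxidised fraction.

Any free thiol that escaped capping would also count as oxidised, but your conditions leave little room for that. In 100 µg of protein there is roughly 10 nmol of cysteine, against 30 µmol of iodoacetamide, an excess of around 3,000-fold. At 200 mM and pH 8.1, exposed thiols react with half-lives on the order of seconds, and you allow an hour with urea and detergent to expose buried sites. Escape should be negligible beside your signals, and the same blocking applies to both conditions.

The site is 500/10,000, or 5%, oxidised without treatment and 3,000/10,000, or 30%, after peroxide. Quote an increase of 25 percentage points in reversible oxidation, from 5% to 30% (sixfold), with the spread across your three replicates.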